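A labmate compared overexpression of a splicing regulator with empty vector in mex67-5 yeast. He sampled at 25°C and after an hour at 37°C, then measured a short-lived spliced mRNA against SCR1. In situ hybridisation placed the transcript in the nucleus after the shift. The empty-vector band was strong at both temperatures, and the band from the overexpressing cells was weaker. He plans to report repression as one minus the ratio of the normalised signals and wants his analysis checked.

His calculation is appropriate. The concern with this kind of experiment arises when the nuclear exosome degrades the retained mRNA so thoroughly that the empty-vector control approaches the detection limit. A regulator then has little left to lower, and one would move to mex67-5 rrp6Δ and harvest while the control signal was ample.

Here the empty-vector band remains strong after the block. The transcript is short-lived and visibly nuclear, so leftover cytoplasmic RNA is an unlikely explanation for that strength. There is room to measure a drop, and deleting RRP6 is unnecessary.

He should go ahead with 1 − S(regulator)/S(empty vector), where S is spliced signal divided by SCR1, using samples matched for temperature and time. He should report the 25°C value alongside it, because a constitutive regulator acts before export stops.

Labs differ in how much loss they see under an export block, so his own control is the best guide. As usual, he should check that it is strong and within the quantitative range in each replicate.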